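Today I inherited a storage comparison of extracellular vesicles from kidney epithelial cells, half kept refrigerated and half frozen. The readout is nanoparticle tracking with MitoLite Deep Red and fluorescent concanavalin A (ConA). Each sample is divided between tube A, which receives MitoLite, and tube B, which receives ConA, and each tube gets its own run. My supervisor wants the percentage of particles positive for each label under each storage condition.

Titrating each dye on these vesicles matters most, because saturation or particles formed by the dye would distort every percentage. I will choose concentrations that stay below saturation and leave the dye-only blanks empty.

These two names do make me pause. When they enter the same sample together, ConA can nearly abolish MitoLite detection despite having a different target. That situation calls for MitoLite first and a comparison with single stains. Here, though, tubes A and B each hold one dye and are read separately. They already are single stains, so there is no order of addition to manage. I can proceed as planned.

I will adjust each sample to about 1 × 10¹⁰ particles/mL in PBS and put 10 µL into each tube. Tube A gets 1 µL of MitoLite working solution, and tube B gets 1 µL of ConA working solution. A third aliquot gets 1 µL of PBS as my unstained reference. All will sit in the dark at room temperature for about two hours, with the same timing for refrigerated and frozen material.

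Next I will dilute each to 1 mL with PBS and record scatter and the relevant fluorescence channel, holding the settings constant between storage conditions and flushing the cell between runs. The percentage positive is 100 times the fluorescent concentration divided by that tube's scatter concentration. Replicates will show whether any storage difference exceeds ordinary variation.

Comparing sizes and counts with the unstained reference will reveal clumping caused by staining. Extra aliquots given 0.5% NP-40 for 30 minutes before dilution will show how much signal depends on membranes. Since ConA can also bind glycans on other material, I will call those events ConA-positive particles.

My supervisor will get two separate percentages per condition, with their variation, which is all the question requires.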